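A collection step distorts a measurement whenever the material it misses differs from the material it catches. That connects two things I have been reading.

Vimentin, a cytoskeletal protein, forms thick bundles with zinc, yet little shows up by electron microscopy. The bundles probably adhere badly to the specimen support or wash off it, so successful assembly looks like failure.

A sterilising filter, meanwhile, lets many of the smallest seawater microbes through. Anyone describing the community from the membrane alone gives too much weight to large cells, while the supposedly empty liquid holds the missing ones.

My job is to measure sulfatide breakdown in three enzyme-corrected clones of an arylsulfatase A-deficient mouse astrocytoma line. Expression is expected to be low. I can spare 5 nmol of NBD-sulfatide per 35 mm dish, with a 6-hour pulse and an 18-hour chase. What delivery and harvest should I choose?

If I keep only what adheres to the dish, I lose whatever has moved off it. The monolayer would be my grid or membrane, and the medium my runoff. The route of loss differs, since these cells export most labelled products, so gentler rinsing would not help. All three clones would look less active than they are.

The chase medium must be my sample. I will bind its lipids to C18, wash with 4 mM HCl, elute with equal parts chloroform and methanol, and resolve them by thin-layer chromatography.

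For delivery, I will dissolve each 5 nmol in 1.5 µL methanol and mix with 1.5 µL FuGENE HD before adding it to the dish. That gives the parent line three to four times the uptake obtained with albumin, probably because the anionic lipid is carried as DNA would be.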